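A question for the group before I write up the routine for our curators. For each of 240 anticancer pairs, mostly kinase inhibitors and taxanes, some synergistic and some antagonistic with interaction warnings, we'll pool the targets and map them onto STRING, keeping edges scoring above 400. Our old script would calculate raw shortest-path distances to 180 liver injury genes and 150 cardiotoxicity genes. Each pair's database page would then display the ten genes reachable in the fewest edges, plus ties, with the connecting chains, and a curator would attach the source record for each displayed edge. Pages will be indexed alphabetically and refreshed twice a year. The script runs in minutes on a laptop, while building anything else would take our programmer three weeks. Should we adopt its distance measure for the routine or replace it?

Pooling the targets discards which drug contributed each one and whether the pair is synergistic or antagonistic. That would matter if the output predicted combined toxicity, but the pages only show how a pair's targets connect to toxicity genes. Interaction warnings, including those arising from drug metabolism, are neither derived from those connections nor contradicted by them.

Mapping onto STRING above 400 then admits medium-confidence functional associations, some based on text mining or coexpression. A chain could be mistaken for a physical mechanism, but a curator attaches the source of each edge, so its basis stays visible. A different distance measure would inherit the same evidence anyway.

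The distance calculation raises the strongest argument for replacement. Heavily studied kinases and other hubs are close to almost everything, so raw distances cannot establish that a pair is unusually near liver or heart genes. A degree-matched correction would be needed to rank pairs by risk or claim significance. Here, however, the distances only select genes within a page, and the pages are indexed alphabetically. Familiar hubs may recur, but they really are the genes reachable in the fewest edges. A normalized or diffusion score would answer a different question and would still need a path search to supply the chains.

Finally, the selected chains become manual work. Distances are small integers in a dense network, so the tenth gene could tie with dozens of others, each perhaps reached by several equally short routes. Across 240 pages refreshed twice a year, that could be a substantial load, although shared targets should make many edge records reusable. Its size is unknown, takes only minutes to establish, and bears on the display rule more than on the validity of the distance.

The group should adopt the existing raw shortest-path measure and save the three weeks. Before the routine goes to curators, one run over all 240 pairs should count the distinct edges needing records, so that the display of ties can be limited if necessary. Confidence in the measure is high, because it computes exactly what the pages promise.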